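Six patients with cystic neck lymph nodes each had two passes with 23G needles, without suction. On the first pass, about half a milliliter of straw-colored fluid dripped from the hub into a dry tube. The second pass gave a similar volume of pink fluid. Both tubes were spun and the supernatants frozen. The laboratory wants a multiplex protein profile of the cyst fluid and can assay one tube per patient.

The usual approach is to assay the cleaner first pass, which can fail when a needle recovers only microliters that must be flushed out. To see why, let a protein have concentration C in a recovered volume v, mixed with buffer volume V and blood volume b at concentration B. The tube then contains:

measured concentration = (Cv + Bb) / (v + b + V).

When V is 1 mL and v is around 10 µL or less, the node's contribution is approximately Cv/V. It is diluted a hundredfold or more and varies directly with recovery. In that setting, limited evidence favors the second pass's first flush, checked against equally diluted blood.

Here, however, the fluid dripped freely into a dry tube, so V is zero. With little blood, the expression reduces to C, regardless of the volume collected. Better recovery cannot raise the signal, while blood shifts it by (B − C)b/(v + b).

Assay the first-pass fluid as usual, at the kit's recommended dilution, and keep the pink tube in reserve.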